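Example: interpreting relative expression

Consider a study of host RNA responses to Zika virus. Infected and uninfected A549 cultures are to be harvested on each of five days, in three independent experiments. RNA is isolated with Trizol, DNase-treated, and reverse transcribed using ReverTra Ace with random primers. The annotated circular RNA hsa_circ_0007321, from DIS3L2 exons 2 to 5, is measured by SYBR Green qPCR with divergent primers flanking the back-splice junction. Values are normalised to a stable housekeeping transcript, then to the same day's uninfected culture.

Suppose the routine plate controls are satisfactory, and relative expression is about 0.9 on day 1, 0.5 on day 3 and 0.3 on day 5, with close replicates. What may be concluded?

The first thing to consider is whether your primers are reporting the circle. Divergent primers will not ordinarily amplify linear DIS3L2 mRNA, although template switching during reverse transcription or trans-splicing can produce the same junction. To explain a 70% fall, such products would have to supply most of the signal in uninfected cells. That is unlikely for an annotated circle joined at normal exon boundaries, and DNase treatment and random priming suit this target. Sequencing the product and checking RNase R resistance would confirm its identity, but I would not expect either to change the reading.

The other concern is the state of the cultures by day 5. Zika damages A549 cells and slows their growth, while uninfected cultures become crowded and may accumulate stable circles. Having fewer cells does not itself lower your ratio, because the stable housekeeping transcript corrects for input. That reference would need to be about threefold higher in infected samples to create the result, which contradicts its stated stability. Same-day controls also account for the ageing that both cultures share. Differences in growth or cell damage could contribute to the late value, but these are consequences of infection, and the difference is already twofold on day 3.

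You can conclude that Zika infection progressively lowers hsa_circ_0007321 in A549 cultures relative to time-matched uninfected controls. There is little change on day 1, a reduction of about 50% on day 3 and a reduction of about 70% on day 5. The last two correspond to normalised shifts of about 1 and 1.7 cycles, which qPCR with close replicates readily resolves. The measurements leave open whether the cause is reduced DIS3L2 transcription, reduced back-splicing or faster decay, and whether the circle has any effect on the virus.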